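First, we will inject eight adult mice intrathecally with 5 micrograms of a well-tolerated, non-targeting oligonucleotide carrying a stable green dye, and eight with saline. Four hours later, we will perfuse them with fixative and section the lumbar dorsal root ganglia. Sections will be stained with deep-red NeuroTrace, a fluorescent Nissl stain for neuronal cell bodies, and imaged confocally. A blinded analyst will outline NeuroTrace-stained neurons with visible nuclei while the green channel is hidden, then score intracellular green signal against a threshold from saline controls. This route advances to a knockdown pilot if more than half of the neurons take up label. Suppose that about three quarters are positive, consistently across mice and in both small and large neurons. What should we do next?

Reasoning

Three quarters is comfortably above your cutoff, so the question is whether anything could make that many neurons look positive falsely. Adult sensory neurons contain lipofuscin, and aldehyde fixation adds green background. Both are also present in the saline animals that set your threshold, however, and a well-tolerated oligonucleotide is unlikely to generate much new autofluorescence in four hours.

NeuroTrace binds nucleic acids, mainly ribosomal RNA, so it might also bind some oligonucleotide. But its deep-red emission is far from the green detection band, and any leakage from ordinary staining would appear in the controls. It also stains glia more weakly, although neurons are readily distinguished by their size and large, pale nuclei. Drawing outlines with green hidden prevents the analyst from favouring bright cells.

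Satellite glia wrap each neuron closely and can take up oligonucleotide, so their signal could spill across an outline. Yet confocal sections are around a micron or two thick, while these cell bodies are roughly 15 to 50 microns across. Scoring inside profiles with visible nuclei puts you well away from the glia above and below. Spillover should also affect small neurons disproportionately, because they have more edge relative to area, and your large neurons are positive too.

The dye itself could alter uptake or become separated from its cargo. With a stable label and only four hours of exposure, there is little reason to think free dye dominates, and lumbar ganglia are accessible from the intrathecal space, so real delivery is plausible. Some internalised material will be trapped in endosomes, which means fluorescence cannot promise silencing. Whether enough active oligonucleotide reaches its target is precisely what the next experiment measures, and your criterion asks only for uptake.

You should advance this route to the knockdown pilot as planned. The result clears your preset threshold, holds across mice and spans both neuronal size classes, and I am confident that it is a sound basis for taking that step.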